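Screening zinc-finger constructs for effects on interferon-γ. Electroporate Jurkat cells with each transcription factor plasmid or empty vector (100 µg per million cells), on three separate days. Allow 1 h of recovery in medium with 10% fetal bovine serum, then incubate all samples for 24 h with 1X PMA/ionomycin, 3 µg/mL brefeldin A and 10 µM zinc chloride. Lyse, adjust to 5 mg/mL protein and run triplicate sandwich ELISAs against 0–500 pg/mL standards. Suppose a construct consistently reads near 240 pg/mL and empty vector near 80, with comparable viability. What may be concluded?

PMA and ionomycin mimic T-cell receptor signalling through protein kinase C and calcium, while brefeldin A retains the resulting cytokine inside the cells for measurement in lysates. Stimulation can itself induce interferon-γ, but the empty-vector cells receive the same treatment, so that contribution is already represented in their 80 pg/mL and cannot explain the additional 160. DNA load, zinc, protein concentration and viability are also matched, and both readings lie within the standards.

The construct therefore raises interferon-γ production about threefold in stimulated Jurkat cells, from 16 to 48 pg per mg of lysate protein. Score it as a reproducible positive in the screen.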